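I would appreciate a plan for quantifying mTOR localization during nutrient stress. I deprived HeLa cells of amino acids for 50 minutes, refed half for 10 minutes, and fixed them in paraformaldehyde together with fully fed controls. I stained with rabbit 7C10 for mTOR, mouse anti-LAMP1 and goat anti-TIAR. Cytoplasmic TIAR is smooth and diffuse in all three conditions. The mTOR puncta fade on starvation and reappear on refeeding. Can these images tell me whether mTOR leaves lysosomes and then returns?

Yes, your present staining can answer that. A second mTOR antibody becomes necessary when cells form stress granules, as they do after arsenite, and you want to locate mTOR there too, because 7C10 can miss that pool. Your diffuse TIAR indicates that granules have not formed. You are asking about lysosomal recruitment, which 7C10 shows well, so carry on with the ordinary analysis.

1. Use confocal images acquired with identical settings and no saturated pixels. Choose fields in the LAMP1 channel so that the mTOR pattern does not influence your selection.

2. Check single-stain controls for bleed-through and a control without primary antibodies for nonspecific secondary binding. Subtract background consistently.

3. Outline each cell, exclude its nucleus and make a lysosome mask from LAMP1. Apply the same segmentation rule to fed, starved and refed cells.

4. Divide mean 7C10 intensity within the mask by the mean in nearby cytoplasm outside it. A ratio near one means little enrichment. This local comparison helps because lysosomes can change position with nutrient supply.

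5. Repeat on independent cultures and compare conditions using the average from each experiment. Release and recruitment should appear as a fall in enrichment during starvation and a recovery after refeeding.

6. Confirm specificity by mTOR knockdown if you have not done so in these cells. For a further check, deplete RagA and RagB, which should leave the staining diffuse even after amino acids return.

If the ratios follow what you see by eye, report that lysosomal mTOR falls during amino acid withdrawal and recovers on refeeding. Keep the conclusion to that pool. Should you also want to claim that mTORC1 signaling resumes, blot matched lysates for S6K phosphorylation at Thr389, since location alone does not measure activity.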